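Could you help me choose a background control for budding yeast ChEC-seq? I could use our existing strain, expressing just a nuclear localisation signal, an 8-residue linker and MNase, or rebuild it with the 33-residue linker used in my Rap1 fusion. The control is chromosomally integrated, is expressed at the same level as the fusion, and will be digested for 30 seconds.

People usually ask first about unequal amounts of nuclease, but your expression levels match.

The short connection does bring another problem to mind. An enzyme fastened to something parked on its substrate needs enough slack to get back down to it. Too little is probably why C-terminal Rap1 fusions lose detectable cleavage when 33 residues become 8.

That requires an anchor holding the enzyme at a distance, and your control has none. A localisation signal delivers MNase to the nucleus, where it meets DNA by diffusion, so the linker has no gap to span.

Use the existing strain. Digest it alongside the fusion, scale each sample's fragment-end counts by genome size over mapped fragments, and subtract the control.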